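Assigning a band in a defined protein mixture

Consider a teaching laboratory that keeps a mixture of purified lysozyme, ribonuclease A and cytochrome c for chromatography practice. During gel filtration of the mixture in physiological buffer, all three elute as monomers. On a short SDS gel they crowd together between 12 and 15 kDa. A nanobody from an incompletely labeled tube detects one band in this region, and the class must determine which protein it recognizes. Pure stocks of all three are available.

Before choosing the lanes, ask whether the closely spaced candidates bind one another. Natural partners, such as histones H2A and H2B, can overlap on a blot and probably reassemble as the detergent is removed. An antibody may then detect their shared band without binding either subunit alone. Such candidates call for mixed lanes, followed by overlay and ELISA.

Here, gel filtration shows that the proteins remain separate even when folded and mixed, and the sample contains no other candidates. There is no complex to rebuild, so the conventional design of one protein per lane is appropriate.

Load a ladder, the original mixture and each pure protein, using the same amount of each as the mixture supplies. Place sample buffer between samples to limit spillover. Run and transfer under the conditions that gave the original band, and verify with Ponceau that every protein reached the membrane. Probe with the nanobody, omitting it from a duplicate mixture lane to check the detection reagents. The pure protein that reproduces the nanobody-dependent band is the target.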